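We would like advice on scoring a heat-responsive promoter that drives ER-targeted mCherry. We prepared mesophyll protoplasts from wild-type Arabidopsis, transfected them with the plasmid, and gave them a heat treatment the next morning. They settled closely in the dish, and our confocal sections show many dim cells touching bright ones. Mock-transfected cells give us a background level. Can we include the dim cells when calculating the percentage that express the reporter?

Yes, include them. In intact tissue, this construct can yield free mCherry that crosses plasmodesmata, giving nonexpressing neighbors red nuclei and cytoplasm. Your cells were separated into protoplasts before they received the plasmid, so that route never existed for the reporter, however closely they now touch.

Set a threshold from the mock-transfected cells, measure within each intact protoplast, and divide the number above threshold by the total. Compare the result with an unheated transfected sample. Uneven plasmid uptake commonly produces a wide range of brightness, and you can keep your present reporter.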